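A nematode biologist would naturally assume that a sugar the worm cannot metabolise does nothing but raise osmolarity. Yet L-glucose can mimic ordinary glucose where the unrelated solute sorbitol has no effect. Used as the sole control, it makes a real sugar response look merely osmotic.

A cell biologist similarly takes empty vector as zero when testing variants of the methylating enzyme EZH2 in knockout cells. Those cells retain more methylation than cells given dead enzyme, possibly because a related enzyme compensates, so weak variants score too low. Each presumed blank contains some of the signal being sought.

Consider a surgical case.

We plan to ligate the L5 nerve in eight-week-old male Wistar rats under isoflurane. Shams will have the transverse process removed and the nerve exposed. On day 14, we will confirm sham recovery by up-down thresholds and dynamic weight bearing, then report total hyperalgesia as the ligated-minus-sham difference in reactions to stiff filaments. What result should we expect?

Here too, zero is defined by an intervention, and anything it produces is deducted from the answer. The sham corresponds to the L-glucose plate or empty vector, and lingering surgical sensitivity to their hidden activity. Expect ligated rats to react most, but the difference may understate their total hyperalgesia.

The recovery tests may give no warning. At two weeks, shams can have normal thresholds and weight bearing while the operated-side paw remains hyperalgesic. Laboratories disagree about this, so it must be measured locally.

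Test age-matched naive rats alongside both groups, before surgery and at the endpoint. Apply ascending filaments from about 0.008 to 100 g, five times each, at least five seconds apart. Score 0 for nothing, 1 for slight contraction, 2 for withdrawal, 3 for moving away and 4 for licking or biting. Integrate the mean score's excess over 1.2 from the preoperative threshold to the strongest filament, and compare the change in this area between sham and naive rats.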